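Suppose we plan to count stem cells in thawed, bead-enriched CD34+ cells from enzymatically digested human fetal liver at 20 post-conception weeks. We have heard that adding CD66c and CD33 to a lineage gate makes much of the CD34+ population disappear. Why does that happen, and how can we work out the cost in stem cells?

An exclusion gate rejects any cell whose signal crosses its threshold. Both antigens are broadly expressed on these CD34+ cells, so many cross it. The reason for that expression is unknown. It may extend to engrafting stem cells or lie mainly on progenitors.

Let N be the number of live CD34+CD38−CD45RA−CD90+CD49f+ singlets. Let a be their CD66c-positive fraction, b their CD33-positive fraction and d their double-positive fraction. Adding a and b counts double positives twice, so the fraction lost is L = a + b − d, leaving N(1 − L) cells.

Replacing d with a × b would assume independence, yet the markers may be correlated. We therefore measure L directly, using separate channels and fluorescence-minus-one thresholds from fetal cells.

Applying L to engrafting cells takes an assumed step, namely that they stain like the phenotypic gate as a whole. Establishing that requires sorting and functional testing.

We thus omit both markers from exclusion unless L is negligible in two donors and recovery holds up after a small trial depletion.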